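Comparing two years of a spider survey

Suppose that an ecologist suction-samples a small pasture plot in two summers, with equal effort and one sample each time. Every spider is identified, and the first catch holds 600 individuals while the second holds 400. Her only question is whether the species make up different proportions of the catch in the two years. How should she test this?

Pool the spiders and reshuffle them between years, keeping the totals at 600 and 400. Calculate a dissimilarity between the two sets of proportions for each of several thousand shuffles, and see how often it equals or exceeds the observed value.

Such shuffles mislead when subtracted as noise from biomass change, since they retain any decline common to all species. Here the question concerns proportions alone, so preserving the fall in numbers is appropriate. If fewer than 5% of shuffles reach the observed dissimilarity, conclude that relative abundances differ.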